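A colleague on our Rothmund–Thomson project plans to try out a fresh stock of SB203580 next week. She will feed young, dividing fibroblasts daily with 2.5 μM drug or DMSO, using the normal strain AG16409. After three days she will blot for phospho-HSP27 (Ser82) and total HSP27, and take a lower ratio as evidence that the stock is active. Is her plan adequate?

Yes, it is. Phospho-HSP27 misleads in young, unstimulated fibroblasts from Rothmund–Thomson patients, where this dose clears the activated MK2 band but leaves HSP27 phosphorylation intact. Her test uses AG16409, and in those normal cells the two signals decline together, so she has no need for an MK2 blot.

The starting signal is fairly weak in normal fibroblasts, so she should choose an exposure that shows the DMSO band clearly. She should run the experiment as written and accept the stock if the ratio of phosphorylated to total HSP27 clearly drops.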